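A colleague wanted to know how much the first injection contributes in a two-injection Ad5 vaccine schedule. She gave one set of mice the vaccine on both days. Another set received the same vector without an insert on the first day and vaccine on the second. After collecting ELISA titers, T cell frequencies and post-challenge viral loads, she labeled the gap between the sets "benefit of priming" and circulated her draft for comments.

The label claims more than the design supports. Mice that have already met Ad5 usually make weaker antibody and CD8 responses to its insert, and sometimes none. Her gap probably combines the benefit of priming with a handicap imposed on the controls.

The essential repair is a primary comparator that gets buffer first. I would run four concurrent arms with matching doses, routes and dates: vaccine/vaccine (A), buffer/vaccine (B), empty vector/vaccine (C) and buffer/buffer (D, the challenge baseline). On mean logs, she should report A − B as the benefit of priming and rename A − C the antigen-specific effect.

She should also test C − B in both directions, with a confidence interval for each of her three readouts. Findings vary between labs, so she needs her own check. Antibodies to Friend virus antigens, for instance, can rise after prior Ad5, although the evidence is thin and the cause unknown. Such a rise would make her original gap too small. Finally, anti-Ad5 antibodies will confirm that the first exposure took.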